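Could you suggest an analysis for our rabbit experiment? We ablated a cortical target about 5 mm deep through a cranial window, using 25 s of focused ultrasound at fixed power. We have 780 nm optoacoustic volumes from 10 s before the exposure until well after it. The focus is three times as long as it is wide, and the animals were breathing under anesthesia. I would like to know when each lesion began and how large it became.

Look for signal that turns downward while the ultrasound is still on. Warming raises the signal, but coagulation increases scattering and probably deprives the core of light, so outlining the greatest gain can miss it.

Convert each voxel's signal S to (S − B)/B, where B is its baseline median. Drop voxels that decline from the outset, as they are likely artifacts. Average in 0.25–0.5 mm shells of r = √(x² + y² + (z/3)²), centered on the focus with z along the beam. The innermost shell's downturn gives the probable onset.

Fit A(1 − exp(−t/τ)) to the 25 s of heating alone. Count shells that rise above noise, break off, and give R² < 0.95. If breathing spoils the fits, flag slopes below −5% per second instead, although that rule has very little evidence behind it. Evaluate (4/3)π × 3r³ at both edges of the outermost affected shell for a volume range.

Results differ between laboratories, so confirm that unsonicated cortex stays flat, and check the downturn and both cutoffs against rabbit histology.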